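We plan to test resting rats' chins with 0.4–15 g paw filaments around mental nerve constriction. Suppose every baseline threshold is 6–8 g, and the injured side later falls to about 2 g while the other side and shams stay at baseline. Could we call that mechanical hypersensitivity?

**Best answer:** A borrowed stimulus range can make a less sensitive target seem unresponsive, much as an inhibitor dose set on one proteasome subtype underestimates another. That requires thresholds beyond the strongest input. It happens when rats rear to eat from your fingers, since their chin thresholds average 16–32 g and need filaments up to 40 g. Their uninjured side can also rise after surgery, faking hypersensitivity.

In your scenario, however, every threshold lies inside the series, so none is cut off, and the injured side is the one that moves.

Yes, you could call it hypersensitivity. Keep your filaments, calculate the up-down thresholds as usual, and report the fall against baseline and shams.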